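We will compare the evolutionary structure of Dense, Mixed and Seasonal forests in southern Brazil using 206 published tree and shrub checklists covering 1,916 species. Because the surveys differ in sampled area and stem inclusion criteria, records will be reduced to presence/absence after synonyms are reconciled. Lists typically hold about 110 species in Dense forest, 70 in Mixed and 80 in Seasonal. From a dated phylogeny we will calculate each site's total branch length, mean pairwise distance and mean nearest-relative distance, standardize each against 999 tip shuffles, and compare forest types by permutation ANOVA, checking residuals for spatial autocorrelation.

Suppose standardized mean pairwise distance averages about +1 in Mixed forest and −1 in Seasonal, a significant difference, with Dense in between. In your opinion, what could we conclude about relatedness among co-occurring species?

Mean pairwise distance measures average evolutionary separation among a site's species and mainly reflects deep divisions in the tree. The natural question is whether unequal surveys and list lengths could create the contrast. Raw total branch length depends strongly on richness, but the expected mean pairwise distance of a random draw does not, and tip shuffling compares each site with lists of its own size. Richness can affect the magnitude of a standardized score, but 70 versus 80 species would change it only slightly and would not reverse its sign.

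Averages of +1 and −1 describe moderate tendencies, so many individual sites will be indistinguishable from random even though the forest types differ. Ancient lineages such as Araucaria and Podocarpus plausibly contribute to the Mixed forest value.

Provided the planned spatial check is satisfactory, we can conclude that co-occurring species are more distantly related in Mixed than in Seasonal forest. Relative to the regional pool, Mixed forest tends toward phylogenetic overdispersion and Seasonal forest toward clustering, with Dense forest intermediate.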